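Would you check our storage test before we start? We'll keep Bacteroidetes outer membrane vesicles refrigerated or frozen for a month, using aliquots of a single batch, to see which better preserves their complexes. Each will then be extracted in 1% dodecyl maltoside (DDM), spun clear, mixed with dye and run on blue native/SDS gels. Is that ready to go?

Variation between preparations would be the common objection, but your single batch answers it. My concern is that you will judge damage by the sharpness of a separation, while loading all that the detergent releases. Soluble contaminants can blur intact material until it resembles damaged material.

Vesicle extracts can smear even when spun clear, perhaps because they are so rich in lipid. Both of your samples could look ruined, leading you to reject a perfectly good storage method or miss a real difference.

Washing the extract can uncover the complexes, so establish this on fresh vesicles first. Dilute the extract tenfold with cold native buffer containing 0.5% DDM, restore its volume on a 100 kDa ultrafilter, remeasure protein and then add dye. Since the benefit is documented in only one species, compare equal loads given no wash, one wash and two. Take the mildest treatment that yields distinct columns of spots, and apply it to every stored aliquot.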